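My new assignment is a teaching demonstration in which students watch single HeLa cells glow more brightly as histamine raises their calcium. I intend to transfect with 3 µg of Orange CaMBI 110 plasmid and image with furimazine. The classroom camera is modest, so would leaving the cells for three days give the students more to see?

Extra days are a poor bet. HeLa cells given that much plasmid already contain fluorescent puncta at about 18 hours, and cells with puncta emit little bioluminescence and don't react to a stimulus. The four-day schedule that works in virally transduced neurons doesn't carry over here. BRIC, transfected in the same way, remains free of puncta in HeLa cells and gives larger responses, which is what a demonstration needs. I will change the plasmid to BRIC and replace the furimazine with 40 µM diphenylterazine.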